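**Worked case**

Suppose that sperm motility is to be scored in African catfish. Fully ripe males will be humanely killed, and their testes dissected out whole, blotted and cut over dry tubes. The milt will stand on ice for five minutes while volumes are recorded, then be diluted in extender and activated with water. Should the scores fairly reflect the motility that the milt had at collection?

Sperm taken from a testis might be thought immature, but these males are fully ripe, and dissection is the standard route in this species.

The pause before dilution needs more thought, because samples that contain both a responsive component and its trigger go on reacting as they stand. Stripped Senegalese sole milt loses motility within minutes, probably through activation by urine, and is therefore drawn directly into extender.

That process requires urine to reach the sperm. Milt cut from an isolated testis never passes the urinary opening, and the tubes contain no water to activate it. The cells remain at rest in their own seminal fluid, and five chilled minutes should change little.

Expect representative scores. Collect into the dry tubes, record the volumes, dilute, and read motility at a fixed time after activation.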